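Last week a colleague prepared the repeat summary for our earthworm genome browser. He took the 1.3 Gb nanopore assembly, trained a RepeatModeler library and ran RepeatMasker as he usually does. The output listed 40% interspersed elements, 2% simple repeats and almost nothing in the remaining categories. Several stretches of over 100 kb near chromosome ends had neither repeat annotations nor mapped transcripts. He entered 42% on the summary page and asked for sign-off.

Those long blank stretches near chromosome ends stand out. They could be satellite arrays, which both interspersed-repeat discovery and RepeatMasker's short-motif search can miss. Self dot plots would reveal their periodicity. Before sign-off, he should hardmask the interspersed elements in a scratch copy and run Tandem Repeats Finder across every scaffold. He should then merge its hits with RepeatMasker's, divide the covered length by assembly length, and softmask the original with those intervals. The page should show the tandem addition separately, with class ranges from a second pipeline, since similar totals can hide different breakdowns.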